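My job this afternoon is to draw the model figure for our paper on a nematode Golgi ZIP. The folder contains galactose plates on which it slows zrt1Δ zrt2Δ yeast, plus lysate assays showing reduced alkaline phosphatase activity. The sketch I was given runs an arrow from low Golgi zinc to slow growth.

I cannot draw that arrow yet. Zinc leaving the Golgi enters the cytosol, and the excess there could be what hurts, even in an uptake mutant. I will spot the ZIP and vector strains on galactose with and without cell-permeable TPEN at 20 µM, or less if the vector suffers. If the ZIP strain's own growth improves, my arrow should start from cytosolic zinc. Supplementing zinc comes second, since worsening might just be additional stress. With so little precedent, I will keep the arrow dashed and test whether zinc add-back undoes any rescue.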